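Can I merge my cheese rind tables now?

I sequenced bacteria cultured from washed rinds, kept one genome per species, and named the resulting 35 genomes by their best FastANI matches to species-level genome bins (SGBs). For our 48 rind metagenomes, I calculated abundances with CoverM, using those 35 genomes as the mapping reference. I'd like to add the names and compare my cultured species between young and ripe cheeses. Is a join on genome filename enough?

Yes, join on the filename. CoverM mapped the reads to your own assemblies, so each abundance is already tied to the genome you want to name.

Extra work is needed when isolates are matched to a table from a marker-based tool such as MetaPhlAn. That tool can report an organism under a different SGB from its nearest whole-genome match, sometimes for every isolate in a bin. You would then feed it simulated reads from each bin and adopt its labels where they consistently differed. Your workflow has no such second naming step, so that exercise would add nothing.

Strip directory paths and file extensions consistently, keep one FastANI assignment per genome, and left-join those assignments onto the CoverM table. Confirm that all 35 genomes appear exactly once. Any without a convincing species match can stay under its filename with its abundance intact.

Then compare young and ripe cheeses as planned. Describe the values as species-level abundances, since closely related strains in the rind will also map to your representatives.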